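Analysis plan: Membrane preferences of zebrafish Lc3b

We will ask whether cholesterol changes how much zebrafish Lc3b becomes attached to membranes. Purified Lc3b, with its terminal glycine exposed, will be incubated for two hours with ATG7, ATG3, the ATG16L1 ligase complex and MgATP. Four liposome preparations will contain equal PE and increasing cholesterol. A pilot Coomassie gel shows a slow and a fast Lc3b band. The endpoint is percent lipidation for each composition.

Scoring the entire fast band as product could make an unfavorable membrane look like a good substrate. ATG7 generates a soluble AMPylated intermediate that can migrate with lipidated LC3B. Its contribution for the zebrafish protein is uncertain, so we will measure it.

Protein stocks will be precleared. Each composition will have no-ATP and no-ATG3 controls, alongside a shared liposome-free control. Omitting ATG3 preserves the intermediate, whereas omitting ATP removes both species and cannot distinguish them.

Before adding detergent, we will spin reactions at about 180,000 × g for 30 minutes and immediately withdraw all supernatant. Both fractions will be brought to equal volumes in sample buffer and loaded equally. Background-subtracted, unsaturated bands will give:

**% lipidated = 100 × fast pellet band / all Lc3b bands in pellet and supernatant.**

Pellets lacking ATG3 or liposomes will define background. The fast supernatant band's share of total Lc3b will estimate the error avoided.

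Unequal sedimentation could mimic a cholesterol effect, so we will track each preparation with fluorescent lipid and extend the spin or use flotation where recovery is poor.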